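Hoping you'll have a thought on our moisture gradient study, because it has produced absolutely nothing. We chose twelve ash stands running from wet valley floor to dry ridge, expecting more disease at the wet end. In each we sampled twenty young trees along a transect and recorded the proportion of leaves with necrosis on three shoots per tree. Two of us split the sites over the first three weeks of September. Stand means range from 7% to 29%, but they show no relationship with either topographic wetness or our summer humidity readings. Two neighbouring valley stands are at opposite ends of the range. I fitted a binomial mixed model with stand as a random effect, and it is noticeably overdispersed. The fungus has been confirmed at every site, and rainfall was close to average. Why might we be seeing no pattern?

My first suspect is leaf fall. Ash sheds infected leaves early, so by September a badly affected stand can score well because only its healthier leaves remain, and three weeks adds considerable drift. Plot stand means against date, marked by observer, starting with those two valley neighbours. Low leaf totals at late, low-scoring sites would support this.

Next comes observer difference, since you split the sites and browning has several causes. An offset between you on that graph would suggest it, and independently scoring the same 30 shoots or photos would test it.

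Check shoot type too. Vigorous collar sprouts on badly damaged ash can show little necrosis, making a sick stand look healthy. This may not hold everywhere, so see whether shoots with more than 20 leaves cluster in your low-scoring stands, and compare means without them.

Local inoculum may also outweigh moisture, particularly if even your ridges are damp enough for infection. Compare the neighbours for ash density and blackened rachises in the litter.

Refit as a beta-binomial with tree nested in stand, since omitting tree probably explains some of the overdispersion. Add date and observer one at a time, and inspect the confidence interval for wetness. Twelve stands can only reveal a strong relationship, so your result may be inconclusive.

Next year, tag ordinary branch shoots in early July and rescore within one week in early September, once necrosis has developed, counting leaf scars as missing leaves and splitting each stand between you. More stands with ten trees each would improve power. For now, scoring shoot dieback on the same transects next spring could rescue the study.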